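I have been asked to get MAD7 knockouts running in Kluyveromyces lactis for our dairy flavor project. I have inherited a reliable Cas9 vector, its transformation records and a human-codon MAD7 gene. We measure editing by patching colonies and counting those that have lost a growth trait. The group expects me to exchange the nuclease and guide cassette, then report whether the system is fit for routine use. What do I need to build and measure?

A straight exchange would carry over the vector's SV40 nuclear localization signal (NLS), and that is my biggest concern. In Komagataella phaffii, SV40 suits Cas9 yet can leave MAD7 tenfold less effective than the host's Set7 signal does. That evidence is narrow, and no native signal is guaranteed to win in my yeast, so I need my own comparison.

1. I will build a reading frame with a start codon, human-codon MAD7, one C-terminal Set7 NLS and a stop codon.

2. I will make its SV40 twin and cross both signals with several coding sequences, holding promoter and guide constant. The choices interact, and even human-codon versions can differ severalfold. Host codons can wipe out editing, and I cannot assume that extra signals or stronger expression will help.

3. I will begin with the developer's E. coli guide scaffold, flanked by ribozymes, although its advantage over the yeast scaffold is tentative.

4. I will choose at least two 21-nucleotide spacers, since some guides fail outright. Their protospacer adjacent motifs should begin with three thymines, because cytosine-initial motifs barely work in K. phaffii.

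5. After checking that losing GUT1 impairs glycerol growth here, I will target it and score 40–70 random transformants per construct. I will log colony yields as a possible sign of toxicity. If an SV40 construct edits poorly, I will change the signal before recoding.

6. I will try the winner at other loci. At disruption frequency p, screening ln(0.05)/ln(1−p) colonies gives a 95% chance of a hit, so a rate of 10% would require 29.

7. I will confirm frameshifts by sequencing, because something like a third of MAD7 edits may stay in frame.

Success at GUT1 will not promise success elsewhere. Where licensing and target sites allow, Cas9 remains my default.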